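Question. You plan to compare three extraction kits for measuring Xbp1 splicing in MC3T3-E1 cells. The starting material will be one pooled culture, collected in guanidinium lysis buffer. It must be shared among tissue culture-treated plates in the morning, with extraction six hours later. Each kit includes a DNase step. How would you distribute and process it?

Model answer. Genomic DNA could mimic unspliced message, but the DNase steps address that.

Material is being transferred shortly before measurement, which matters whenever cells can react to their handling. Prolonged treatment with a ribosome-stalling drug, for example, can reduce the associations it should preserve, probably by provoking a stress response.

Such reactions require living cells. Live MC3T3-E1 cells splice Xbp1 as they spread after replating, most strongly near six hours, and so need a day's recovery. Here, guanidinium has already destroyed the cells and denatured IRE1. Nothing can attach, spread or splice.

No recovery period is needed. Mix the lysate, dispense equal volumes into replicate wells, and extract that afternoon as planned. Amplify across the 26-nucleotide intron, and compare the kits by yield and spliced fraction.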